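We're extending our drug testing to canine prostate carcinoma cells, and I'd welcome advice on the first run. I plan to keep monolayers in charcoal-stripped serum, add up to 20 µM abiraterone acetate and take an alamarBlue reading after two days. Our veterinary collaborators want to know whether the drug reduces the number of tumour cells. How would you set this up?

Validate the dye first. In androgen-deprived human LNCaP and C42B monolayers, this treatment increases fluorescence without increasing DNA or ATP, and cell-free blanks miss it. Your dog cells may or may not behave likewise.

Read alamarBlue in vehicle and 20 µM wells, then assay those same wells with PicoGreen. Calculate (treated fluorescence/vehicle fluorescence) ÷ (treated DNA/vehicle DNA), repeat on fresh cultures, and confirm with counts in spare wells. If the ratio stays around one, keep alamarBlue. If it consistently rises with drug, give your collaborators DNA-based estimates, cross-checked with ATP.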